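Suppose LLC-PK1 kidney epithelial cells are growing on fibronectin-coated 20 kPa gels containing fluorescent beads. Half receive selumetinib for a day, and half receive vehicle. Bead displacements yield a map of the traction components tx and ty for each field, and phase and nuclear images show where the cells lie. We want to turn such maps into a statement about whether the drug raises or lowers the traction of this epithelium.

Begin by reducing each map to T = sqrt(mean(tx² + ty²)). Include only cell-covered area, so bare gel does not dilute the value, and hold reconstruction settings fixed.

Every map comes from a culture at some coverage c. Write control traction as V(c) and drug-treated traction as D(c). A perfectly matched comparison measures

E(c) = ln D(c) − ln V(c).

One coverage represents the others only if both groups change by the same factor. The departure from that assumption is the interaction:

I = E(100) − E(80) = ln[D(100)/D(80)] − ln[V(100)/V(80)].

Control traction can fall by a factor approaching three as the sheet closes, while MEK-inhibited cells may stay constant. The first term is then zero and I approaches ln 3, or about 1.1. If D lies between the two control values, E is negative at 80% and positive at 100%. The effect reverses entirely because the controls moved. The procedure follows from this.

1. Since I contains four tractions, run both treatments at both coverages together. Start with two or three gels each in at least three independent experiments.
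2. Since waiting for closure would also change age and exposure, pilot seeding densities that bring every group to target simultaneously.
3. Since V may be steep near closure, record each field's coverage and separate nearly closed from closed fields. Sparse cells cannot substitute for either state.
4. Since fields share gels, average by gel and then experiment. Calculate I per experiment, with a confidence interval across experiments.
5. Since I does not reveal which group changed, plot V and D against coverage. Plot them against cell density too, as crowding may contribute.

If V falls and D is flat, tightly estimated and above noise, conclude that treated cells lack the confluence-associated decline. The algebra is general, but the biological evidence is slim. Add intermediate coverages to find whether, where and how far your controls drop.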